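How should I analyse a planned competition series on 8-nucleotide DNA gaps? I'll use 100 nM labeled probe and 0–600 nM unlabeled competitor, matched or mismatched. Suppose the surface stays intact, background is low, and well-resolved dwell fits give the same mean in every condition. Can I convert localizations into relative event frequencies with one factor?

Best answer. Two binders share a site, so a lower signal could in principle mean shorter visits as well as fewer. In DNA gaps, complementary competitor at 100–600 nM can markedly shorten dwell without a toehold, possibly by displacement. A single factor would then exaggerate the drop in frequency. Reports are mixed, which is why dwell has to be checked against both kinds of competitor.

That error requires dwell to change, however, and your fits are the very check needed. With equal means throughout, pure blocking is the appropriate model. Divide localizations per molecule by the common dwell in frames and by the movie duration, then normalize to the zero-competitor value.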